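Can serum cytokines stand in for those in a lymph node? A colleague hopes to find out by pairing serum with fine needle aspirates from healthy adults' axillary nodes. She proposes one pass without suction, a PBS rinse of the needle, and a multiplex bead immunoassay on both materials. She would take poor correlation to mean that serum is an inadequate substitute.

A weak aspirate could also produce poor correlation. In healthy level Va neck nodes on Olink, a second pass improves signal and donor agreement, and blood pickup alone cannot account for its profile. Whether that carries over to armpit nodes and bead assays needs checking.

In three or four volunteers, she should measure several cytokines in each of two passes' first 1 mL rinses, plus an identically processed needle of their finger-prick blood. If pass one always matches or beats pass two and exceeds blood, her plan stands. If pass two tops both, she should correlate that with serum.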